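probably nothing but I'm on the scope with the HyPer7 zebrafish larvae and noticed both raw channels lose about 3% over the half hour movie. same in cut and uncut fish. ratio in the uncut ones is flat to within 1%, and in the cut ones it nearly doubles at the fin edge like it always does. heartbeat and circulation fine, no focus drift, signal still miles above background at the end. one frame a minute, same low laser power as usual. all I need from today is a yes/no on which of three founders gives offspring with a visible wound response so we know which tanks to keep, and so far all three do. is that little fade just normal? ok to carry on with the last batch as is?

Yes, that's normal, so carry on with the last batch as is. Losing about 3% over thirty frames is most likely a little photobleaching, and because both channels fade together, it cancels out of the ratio.

Your uncut fish already give you the check that matters. They fade by the same amount and their ratio stays within 1%, while the cut fins nearly double at the edge. A fade that small couldn't create or hide that response, and with good circulation, steady focus and plenty of signal left, there's no reason to change the settings or apply a bleach correction.

All three founders have given offspring with a visible wound response, so on today's criterion all three tanks are keepers.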